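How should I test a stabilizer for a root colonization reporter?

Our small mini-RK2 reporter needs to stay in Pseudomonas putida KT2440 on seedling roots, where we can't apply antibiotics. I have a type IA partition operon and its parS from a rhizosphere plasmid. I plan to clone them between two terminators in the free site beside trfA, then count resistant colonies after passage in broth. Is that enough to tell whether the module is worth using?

Direct cloning between terminators is the standard first attempt, but it can make a good module look useless. ParB assembles at parS and moves into neighboring DNA, where it may silence trfA or your marker. Terminators don't stop it, and padding is a gamble because it can travel several kilobases. I would fence it in with LacI.

1. Check that KT2440 loses your empty vector quickly. Some mini-RK2 vectors are too stable to reveal any benefit. If necessary, weaken the trfA promoter and repress it with RK2 KorA and KorB, leaving out IncC.
2. Assemble a lac operator, a cloning site, the full operon with its promoter and accessory genes, parS, another cloning site and a second operator. Use symmetric, high-affinity operators. The origin, trfA, marker and reporter all belong outside them.
3. Add lacIq to the backbone and make sure it is expressed. This matters most. Without abundant repressor, a functional module can be lost from the great majority of cells within 20 generations, even with both operators present.
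4. Leave lac inducers out of the medium. If your operon requires IPTG, titrate to the lowest useful dose, since induction also loosens the fence.
5. Prepare four plasmids: empty and module-bearing, each with and without lacIq. Passage three independent cultures of each without antibiotic.
6. Plate nonselectively at 0, 20 and 40 generations. Retention is the number of plasmid-bearing colonies divided by the total. If you score by reporter, verify it by replica plating.
7. Measure copy number by qPCR to look for disturbed replication.

If the module beats its matched control only when lacIq is present, spreading was probably hiding its activity. The approach rests on slim evidence from E. coli, with blocking inferred rather than observed. Loss rates also differ between species, so you need all four plasmids tested in your own strain.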